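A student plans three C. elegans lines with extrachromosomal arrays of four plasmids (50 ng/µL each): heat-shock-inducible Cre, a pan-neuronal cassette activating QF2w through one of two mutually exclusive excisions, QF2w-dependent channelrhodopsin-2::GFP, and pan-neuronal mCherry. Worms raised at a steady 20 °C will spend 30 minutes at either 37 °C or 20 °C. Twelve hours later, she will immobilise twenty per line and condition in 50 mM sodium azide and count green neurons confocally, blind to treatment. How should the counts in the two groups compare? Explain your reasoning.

The heat-shocked worms should have clearly more green neurons in all three lines. They should show a scattered subset of labelled cells that differs from animal to animal, while most worms kept at 20 °C should have none or very few.

Thirty minutes at 37 °C produces a pulse of Cre. Each cassette that recombines undergoes one of two excisions, only one of which allows QF2w to be made. QF2w then drives channelrhodopsin-2::GFP in that neuron, and twelve hours is enough for recombination, expression and GFP maturation. Because the choice of excision is random and a short pulse need not recombine every copy, labelling varies between cells. The mCherry does not depend on Cre, so it should mark array-bearing neurons similarly in both groups.

Could the switch leak enough to label the controls as well? Arrays carry many copies and excision is permanent, so an occasional green neuron without heat shock would be unsurprising. To erase the contrast, however, background activity would have to rival the induced pulse. Heat-shock promoters have very low activity at a steady 20 °C and are strongly induced by heat, lox sites rarely recombine without Cre, and the reporter is largely silent without QF2w, which worms do not naturally make. Any leak also occurs in both groups, so it sets a small baseline that the 20 °C animals measure directly. Azide is applied only at imaging, too late to generate new fluorescent protein through this chain of steps.

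The absolute counts will vary between lines, because their arrays differ in copy number and composition, and between animals, because arrays are lost in some cell divisions. She should therefore compare treatments within each line. Twenty worms per condition should be ample to show substantial mosaic labelling after heat shock against a control count near zero.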